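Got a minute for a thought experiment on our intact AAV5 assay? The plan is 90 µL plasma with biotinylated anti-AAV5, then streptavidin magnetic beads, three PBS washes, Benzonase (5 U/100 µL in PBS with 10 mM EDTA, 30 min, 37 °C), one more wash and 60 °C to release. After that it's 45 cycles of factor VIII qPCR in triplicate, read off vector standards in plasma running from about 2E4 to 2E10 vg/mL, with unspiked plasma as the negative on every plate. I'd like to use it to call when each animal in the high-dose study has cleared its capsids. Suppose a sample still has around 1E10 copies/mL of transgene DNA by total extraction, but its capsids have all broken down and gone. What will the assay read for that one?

The qPCR counts any factor VIII template that reaches it, packaged or not. Your specificity for intact capsids comes from two steps: the antibody and washes enrich capsids, and Benzonase destroys exposed DNA that comes along with them. Benzonase needs magnesium, however, and PBS with 10 mM EDTA leaves essentially none available. The enzyme will be inactive, so only the washes separate free DNA from your readout.

Could the washes be enough? At 1E10 copies/mL, your 90 µL contains about 9E8 copies, while the lowest standard contains about 1,800. To fall below that standard, carryover must be less than roughly two parts per million, assuming good recovery of the standards. Four washes can remove dissolved DNA very well, but DNA adsorbed to beads, bound plasma proteins or plastic doesn't simply dilute away. For illustration, just 0.01% carrying through would read as about 1E6 vg/mL, fifty times your lowest standard.

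So that sample will probably read as positive for intact capsids despite having none. I'd expect a value well below 1E10 but quite possibly within your quantifiable range, and the exact level would have to be measured. The false signal would persist while free transgene DNA stays high, making animals appear to clear later than they did. Your controls wouldn't warn you, because unspiked plasma has no template and the standards are meant to be positive.

Run the digestion without EDTA, in a Tris buffer at about pH 8 with 1–2 mM MgCl2 and modest salt, since PBS also reduces Benzonase activity. Add EDTA afterwards to stop it, then wash and release. Before calling clearance, spike blank plasma with naked vector DNA at 1E10 copies/mL or more and confirm that it reads negative, and check that a low intact-vector standard is still recovered in that background.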